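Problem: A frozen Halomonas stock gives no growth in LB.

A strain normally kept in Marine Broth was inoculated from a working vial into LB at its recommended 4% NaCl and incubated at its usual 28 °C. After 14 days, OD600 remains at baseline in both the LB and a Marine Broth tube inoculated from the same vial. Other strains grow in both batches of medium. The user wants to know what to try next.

Most people would reach for a backup vial, and that is correct here. Raising NaCl to 8% is the first remedy when a strain grows in its marine medium but fails in low-salt LB, because changing the base can increase its salt requirement. This inoculum also failed in its usual broth, which supports other strains, so the stock is the likely fault. Revive the master stock in Marine Broth, check purity and freeze new working vials. Leave its ability to use LB unscored until you have a living culture to test.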